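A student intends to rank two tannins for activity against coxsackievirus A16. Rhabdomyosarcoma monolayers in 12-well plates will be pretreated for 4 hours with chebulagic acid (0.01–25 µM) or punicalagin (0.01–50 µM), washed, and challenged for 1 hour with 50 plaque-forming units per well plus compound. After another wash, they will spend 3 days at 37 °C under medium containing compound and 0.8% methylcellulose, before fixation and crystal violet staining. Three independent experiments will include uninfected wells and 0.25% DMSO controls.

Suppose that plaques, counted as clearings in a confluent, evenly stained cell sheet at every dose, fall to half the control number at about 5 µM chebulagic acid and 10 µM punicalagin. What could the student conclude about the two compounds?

The concentration that halves the plaque count estimates each compound's EC50, giving about 5 µM for chebulagic acid and 10 µM for punicalagin.

Tannins can harm cells over three days, so could the drop reflect poisoned hosts? Toxicity severe enough to halve the count should thin the monolayer, detach cells or weaken the staining, especially at the highest doses. Here the sheet remains confluent and evenly stained throughout, including at five times each EC50. That makes cell toxicity an unlikely explanation for the reduction. The DMSO controls account for the solvent, and the uninfected wells show what an intact sheet looks like.

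Because compound is present before, during and after infection, the result covers the whole infection cycle without identifying the step affected. The three experiments will supply the uncertainty on the potency ratio.

The student can conclude that both tannins inhibit coxsackievirus A16 plaque formation at concentrations that leave the monolayer intact, with chebulagic acid about twice as potent as punicalagin in this assay.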